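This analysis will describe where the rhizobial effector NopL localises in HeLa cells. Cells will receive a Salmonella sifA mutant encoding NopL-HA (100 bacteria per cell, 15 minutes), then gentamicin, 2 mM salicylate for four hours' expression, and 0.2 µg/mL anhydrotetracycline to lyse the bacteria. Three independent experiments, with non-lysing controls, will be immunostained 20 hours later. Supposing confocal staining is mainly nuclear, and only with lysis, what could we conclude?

The first thing to consider is whether infection itself could put NopL in the nucleus. Salmonella effectors and released bacterial contents do alter host signalling, and your non-lysing control doesn't reproduce the lysis products. To create this result, though, they would have to break down the nuclear barrier or actively concentrate an otherwise cytoplasmic protein. General leakiness would tend to even out the staining, and specific redirection is possible but has nothing here to suggest it. In cells with normal nuclear morphology, I consider this unlikely.

NopL-HA is also small enough, at roughly 38 kDa, to diffuse through nuclear pores. Diffusion alone would give similar nuclear and cytoplasmic intensities, however, so clear enrichment implies import or retention. Confocal sectioning rules out simple overlap with cytoplasm above the nucleus, and the dependence on lysis argues strongly against antibody background. It also fits the delivery route, since sifA mutants lose their vacuolar membrane and can release their contents into the cytosol.

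You could conclude that NopL-HA released from the bacteria accumulates mainly in the nucleus of HeLa cells under these conditions, without needing any plant-specific factor. That answers your descriptive question. It leaves open whether the mechanism is active import or nuclear binding, and localisation in legume cells would need its own evidence.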